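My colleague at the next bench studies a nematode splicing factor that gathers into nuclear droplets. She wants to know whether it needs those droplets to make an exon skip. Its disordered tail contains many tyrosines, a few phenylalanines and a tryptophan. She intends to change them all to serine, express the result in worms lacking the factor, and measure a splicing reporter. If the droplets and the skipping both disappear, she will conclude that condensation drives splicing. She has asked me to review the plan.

Removing every aromatic is the usual way to dissolve droplets, but it also removes anything else those residues do. Human TDP43 in cultured cells shows how this misleads. Replacing all the aromatics flanking its conserved helix severely impairs reporter splicing, whereas replacing only the phenylalanines with serine blocks visible condensation and largely preserves splicing. At least part of the difference comes from two tryptophans that contribute to splicing separately from droplet formation.

Whether a worm factor divides the work this way is unsettled, so she should allow for it without assuming that the same residue types matter. I would revise the plan as follows.

1. Change one aromatic type at a time, leaving the RNA-binding domains and any conserved helix intact. The first thing to try is the most abundant type, which here means replacing only the tyrosines with serine.
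2. Make separate phenylalanine and tryptophan mutants, so that each type is tested for both condensation and function.
3. Score droplets against nuclear fluorescence, comparing each tagged variant with wild type at the same brightness. A poorly expressed protein can look diffuse simply because there is little of it.
4. Measure reporter skipping with full-length proteins in the null background at matched expression. Include wild type and a tail deletion as references.
5. Assay endogenous targets by RT-PCR too. All-aromatic TDP43 mutants retain substantial endogenous activity despite failing on the reporter, so a reporter alone can exaggerate a defect.
6. Widen the substitutions only if droplets persist, adding first a type whose loss spares splicing.

A diffuse mutant that still splices would show that bulk condensation is dispensable for those exons. A diffuse mutant that fails calls for another noncondensing variant before she blames the droplets. My recommendation is to replace her all-aromatic order with the three single-type constructs and test the tyrosine mutant first.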